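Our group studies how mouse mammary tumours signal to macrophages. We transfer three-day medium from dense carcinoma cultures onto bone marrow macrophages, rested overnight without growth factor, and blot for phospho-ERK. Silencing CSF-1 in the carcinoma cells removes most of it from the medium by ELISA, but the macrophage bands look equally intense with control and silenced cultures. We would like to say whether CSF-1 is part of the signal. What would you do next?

A phospho-ERK band like yours arises when ligands accumulated over days reach a pathway with a limited maximum output. Once that maximum is approached, large changes in ligand barely alter the band. The CSF-1 that escaped silencing, helped by other tumour products, may still be enough to reach it. I would weaken the medium and then repeat the comparison.

First, verify by ELISA that several separate siRNAs deplete CSF-1, and keep the concentrations for the rescue experiment.

Second, map the macrophage response to control medium used neat and diluted 5-, 20-, 50- and 100-fold. Include unstimulated cells, and continue the series if the bands have not started to weaken. Choose a point just under the plateau where stimulation is still obvious, then lock it in before preparing independent replicates. The twenty-fold starting point used for glioblastoma IL-8 on brain endothelium may not carry over to your cells. If neat medium is already below the plateau, leave it undiluted.

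Third, dilute control and silenced media by exactly the same factor in serum-free medium. Adjusting them to equal CSF-1 concentrations would erase the difference you are testing. Warm the mixtures, aspirate the resting medium completely, stimulate for 5 minutes and lyse. Compare phospho-ERK relative to total ERK, looking for a partial loss because other ligands remain.

Fourth, establish specificity. Recombinant mouse CSF-1, added until the diluted silenced medium matches the diluted control, should bring back any lost signal. Run a CSF-1 neutralising antibody and CSF-1 receptor blockade alongside. If blocking the receptor does more than silencing, consider leftover CSF-1 or IL-34, which shares that receptor.

Finally, present your existing neat result next to the new one and state the dilution. A rescued decrease would make CSF-1 part of the signal at that dose. It would not prove that CSF-1 is indispensable in neat medium or in the mouse.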